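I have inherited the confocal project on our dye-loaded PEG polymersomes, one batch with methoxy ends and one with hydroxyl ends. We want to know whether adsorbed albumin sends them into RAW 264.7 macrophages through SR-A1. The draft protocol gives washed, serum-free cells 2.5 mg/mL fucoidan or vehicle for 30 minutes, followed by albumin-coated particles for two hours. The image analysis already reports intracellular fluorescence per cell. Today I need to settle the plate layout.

The natural first move is to image coated particles with and without fucoidan and look for dimmer cells. But at this dose, in these cells, fucoidan can increase uptake of polymersomes carrying no protein at all. That gain could cancel a real blockade, and I would wrongly dismiss the receptor. Above all, my plate needs bare particles.

1. I will give each chemistry four conditions: bare and coated, each with fucoidan and vehicle. Everything stays serum-free so that bare particles remain bare.
2. I will titrate fucoidan on both forms. Inhibition may appear only at saturation, so retreating to a low dose won't help.
3. I will subtract matching cell-only backgrounds. Within each biological replicate, I will calculate R = median cell fluorescence with fucoidan / median cell fluorescence with vehicle.
4. I will test the coating-by-fucoidan interaction on log fluorescence, counting independent cultures as replicates. R(coated)/R(bare) is only a summary, since it assumes equal enhancement of both forms.

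If bare uptake climbs while coated uptake drops, I have support for recognition of the albumin. If both climb alike, I have no evidence of it. If bare uptake climbs and coated uptake holds level, blockade may be hidden.

At the working dose, I will check viability and surface SR-A1. I also need circular dichroism, because polarity won't tell me which surface unfolds albumin, and zeta potential, because protein can change uptake by shielding charge. Naming SR-A1 will take a knockdown or blocking antibody.

The enhancement is unexplained, and the evidence covers only this cell line and one polymer family. There is no correction factor to borrow, so my own bare wells must show how large it is.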